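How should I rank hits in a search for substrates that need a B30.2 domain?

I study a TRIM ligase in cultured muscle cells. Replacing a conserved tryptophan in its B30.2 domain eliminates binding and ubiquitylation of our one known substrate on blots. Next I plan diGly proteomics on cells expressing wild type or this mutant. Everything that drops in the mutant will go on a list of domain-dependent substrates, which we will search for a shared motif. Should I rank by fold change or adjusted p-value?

Settle the comparison construct first, because it affects your list more than the ranking will. A conserved tryptophan is often buried. Replacing it may leave a misfolded domain that hampers the whole ligase, so substrates recruited elsewhere would drop too and contaminate your motif search.

1. Delete only the B30.2 domain, cutting at the edge of its annotated or predicted fold. Keep the RING, B-box, coiled coil and especially the linker leading into the domain. Linkers can bind substrates, so a more generous cut can also create false dependence.

2. Express the deletion beside wild type, empty vector, an inactive RING mutant and your tryptophan mutant. Confirm comparable protein levels. The vector and RING controls reveal background from endogenous ligases.

3. Measure binding to your known substrate by co-immunoprecipitation. Separately, capture tagged ubiquitin under denaturing conditions and blot for the substrate.

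4. If the deletion retains both activities, believe it over the tryptophan mutant. That substrate does not need the domain under your conditions, and the mutant would have misclassified it.

5. If the deletion loses activity, try a second boundary and check folding or self-ubiquitylation before accepting a requirement.

6. Map binding further with the isolated domain and the catalytic core. Binding by the domain alone shows only that it is sufficient. If a close relative naturally lacks the domain, test that too.

7. Run the proteomics with wild type, the checked deletion and both negative controls. Keep sites that rise with wild type over the controls and fall with the deletion. Filter on adjusted p-value, then rank by effect size.

8. Once you have a candidate motif, probe its recognition with substitutions at exposed contact residues. Use validated surface changes earlier if the domain proves structurally inseparable from the rest.

The evidence for this order of work is narrow and mostly qualitative, and your mutant may turn out to be fine. Steps 2 to 5 let you check before buying instrument time. Confirm important hits at endogenous expression.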